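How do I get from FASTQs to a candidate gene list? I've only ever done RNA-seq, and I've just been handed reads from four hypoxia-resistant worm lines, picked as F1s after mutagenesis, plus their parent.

Align to the genome, call variants in all five samples together, subtract the parent, and look for genes hit in several lines. Because these were picked as F1s, keep heterozygous calls. The mutations are probably dominant, but two recessives in one pathway can occasionally act together as heterozygotes. If one suffices when homozygous, a lethal or sterile partner can then disappear, so ask which generation was sequenced and get the earliest unbackcrossed stocks.

Assuming whole-genome C. elegans reads, trim with fastp, align to WBcel235 with BWA-MEM (adding read groups), and mark duplicates with Picard. Check coverage with mosdepth, hoping for about 30x. Run GATK HaplotypeCaller in diploid GVCF mode, genotype jointly, and annotate with SnpEff.

Start by keeping sites with at least ten reads in both mutant and parent, several supporting the variant even at low allele fraction, and essentially no parental support. Identical variants across lines usually mean background or siblings. Expect hundreds of mutations per line, with dozens altering proteins, mostly G to A or C to T if the mutagen was EMS.

Rank genes by independent alleles, keeping missense, nonsense, splice and frameshift changes, including in essential genes. If a line was selected until it bred true, start with its homozygous variants but retain the others. Inspect your favorites in IGV, and try Manta for structural variants if nothing stands out.

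Four lines may well hit four genes. In that case, backcross and sequence pools of F2 families that breed true for resistance. Confirm by recreating the exact change with CRISPR, since a knockout may not mimic it. Test heterozygotes too. If only homozygotes resist, the founder remains unexplained, so sequence the earliest stock for a partner and compare double with single heterozygotes.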